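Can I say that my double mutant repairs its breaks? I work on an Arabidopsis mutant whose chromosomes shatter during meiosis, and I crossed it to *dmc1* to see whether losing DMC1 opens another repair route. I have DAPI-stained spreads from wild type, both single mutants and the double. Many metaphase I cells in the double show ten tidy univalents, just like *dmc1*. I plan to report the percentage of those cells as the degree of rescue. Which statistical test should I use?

That percentage could count broken chromosomes as repaired, whichever test you use. A broken chromatid can look whole in meiosis I, probably because cohesion holds its pieces against its sister. Centromeric cohesion persists until anaphase II, so even anaphase I can overstate rescue. Arabidopsis meiocytes finish both divisions despite damage, which lets you look after the sisters part.

1. Base your verdict on anaphase II to early telophase II. Spread enough buds to find roughly 50 or more such cells per genotype, from several plants. Tally metaphase II separately, since its sisters are still joined.
2. Count fragments and chromatin bridges in all four genotypes, and grade severity. If almost every cell is damaged, a simple percentage will conceal partial repair.
3. Score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments. Whole chromosomes segregate unequally without DMC1, so do not count that as breakage.
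4. For each plant and stage, calculate fragmented cells divided by cells scored. Compare the double with both singles, using plants as your replicates. A rise between divisions larger than that in *dmc1* suggests hidden damage.
5. Count seeds per silique. Full rescue should approach the low fertility of *dmc1*, because univalents still segregate randomly.

Claim restored repair only if fragmentation stays near the *dmc1* level after sister separation and you have shown that breaks form. If meiosis I improves but nearly all anaphase II cells are fragmented, report a milder phenotype with repair still defective, although some breaks may have been mended. To learn whether the improvement needs recombination, also remove RAD51 or XRCC3 and see whether the severe phenotype returns.

The evidence for this masking is narrow, the role of cohesion has not been tested directly, and unresolved chromatid links might also break late. Measure the gap between divisions in your own plants instead of borrowing a correction factor.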